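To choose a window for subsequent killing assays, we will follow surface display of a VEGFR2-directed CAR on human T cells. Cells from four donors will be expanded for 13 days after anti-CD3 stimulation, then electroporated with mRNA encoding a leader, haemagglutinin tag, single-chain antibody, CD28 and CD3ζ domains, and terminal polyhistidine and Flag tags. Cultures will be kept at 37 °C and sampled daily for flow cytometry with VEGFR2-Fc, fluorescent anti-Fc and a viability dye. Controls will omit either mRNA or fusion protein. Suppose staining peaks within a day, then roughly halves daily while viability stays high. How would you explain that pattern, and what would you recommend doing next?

I know electroporated mRNA is translated within hours and never replenished, so its decay, receptor turnover and cell division should all lower staining. Could anything else mimic that?

VEGFR2-Fc and anti-Fc can crosslink and internalise the CAR, but they only touch withdrawn samples, so they cannot cause a cumulative decline. Cold staining limits that effect, and the two controls cover background binding. The viability dye likewise never enters the culture.

Might the construct or handling remove expressing cells? The leader is cleaved, the haemagglutinin tag has no binding partner here, and the polyhistidine and Flag tags sit inside the cell, away from the binding site. CD28 and CD3ζ could signal tonically, but substantial fratricide would require appreciable VEGFR2 on the T cells and should lower viability. Electroporation injury is mostly early, while prior anti-CD3 stimulation and culture at 37 °C simply sustain division and turnover.

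I read this as normal transient mRNA expression. I would start killing assays about 18 to 24 hours after electroporation and finish by about 48 hours, measuring CAR staining at setup and including mock-electroporated effectors and VEGFR2-negative targets.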